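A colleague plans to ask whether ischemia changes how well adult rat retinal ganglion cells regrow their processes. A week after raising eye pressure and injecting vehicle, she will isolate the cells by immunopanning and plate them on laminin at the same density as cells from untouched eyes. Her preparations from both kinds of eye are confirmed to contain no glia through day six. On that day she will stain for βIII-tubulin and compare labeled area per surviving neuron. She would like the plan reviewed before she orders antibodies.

The thing to ask of a tubulin area measurement after this injury is whether anything besides neurons will be labeled. In explants taken from adult rat eyes a week after ischemia and injection, something else is. More glia grow out of the tissue, and some express βIII-tubulin, so their signal is added to that of the axons. Such explants call for a GFAP co-stain and a count of GFAP-negative fibers.

Her cultures, however, are purified ganglion cells, confirmed to lack glia in both groups up to the day of staining. Whatever the injury does to glia in the eye, none will be on her coverslips to take up the label. A GFAP channel and fiber tracing would have nothing to exclude.

She should use the same exposure and threshold for both groups, choose fields blind to condition, and average the wells from each preparation. Cell bodies and dendrites contribute to the signal, so the result should be called neuronal area per cell. The plan is sound, and she can order the tubulin antibody and proceed.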